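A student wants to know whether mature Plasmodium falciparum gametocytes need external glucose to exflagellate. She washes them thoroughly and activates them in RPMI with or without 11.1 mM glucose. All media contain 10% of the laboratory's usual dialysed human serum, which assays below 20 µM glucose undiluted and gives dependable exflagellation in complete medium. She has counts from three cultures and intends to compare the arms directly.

After thorough washing, background glucose is approximately the serum fraction multiplied by the serum's glucose concentration. Ordinary serum gives 0.10 × 5 mM = 500 µM, well above the half-maximal requirement of roughly 100 µM. Since omitting serum makes exflagellation erratic, one would then reduce it to about 0.1%.

Her serum is dialysed, however, so the same product is below 0.10 × 20 µM = 2 µM. It also supports a dependable positive control. She should keep it at 10% and compare the arms within each culture as planned.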